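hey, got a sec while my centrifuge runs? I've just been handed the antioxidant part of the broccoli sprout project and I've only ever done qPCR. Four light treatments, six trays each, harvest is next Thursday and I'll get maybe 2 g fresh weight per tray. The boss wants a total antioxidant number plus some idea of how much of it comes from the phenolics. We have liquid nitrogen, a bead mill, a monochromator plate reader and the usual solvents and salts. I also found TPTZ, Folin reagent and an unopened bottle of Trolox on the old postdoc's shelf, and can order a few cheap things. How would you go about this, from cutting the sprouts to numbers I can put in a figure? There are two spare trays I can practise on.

I'd make one extract per tray and run FRAP and Folin on it. Order gallic acid, PVPP and neocuproine, and check you have ferric chloride.

Harvest at a consistent time, snap-freeze and grind each tray's sprouts frozen. Bead-mill 100 mg in 1 mL cold 80% methanol, spin at 12,000 g for ten minutes, re-extract and pool to 2 mL. Dry some weighed leftovers, since light can change water content.

For FRAP, freshly mix 300 mM acetate (pH 3.6), 10 mM TPTZ in 40 mM HCl and 20 mM ferric chloride at 10:1:1. Add 180 µL to 20 µL extract or Trolox (0 to 500 µM), and read at 593 nm after 30 minutes.

For Folin, mix 20 µL extract or gallic acid (0 to 200 mg/L) with 100 µL tenfold-diluted reagent. After five minutes add 80 µL 7.5% sodium carbonate, and read at 765 nm an hour later.

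Folin also detects vitamin C, so estimate the phenolic share from the FRAP signal lost after shaking diluted, acidified extract with PVPP (about 50 mg/mL) and spinning. Treat that as approximate, partly because sprout thiols such as glutathione may inflate the phenolics' FRAP signal. Cross-check with CUPRAC, where their signals simply add: mix 40 µL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 80 µL diluted extract or Trolox, and read at 450 nm after 30 minutes.

Use the spare trays to find dilutions, and switch to CUPRAC if FRAP gives a much larger phenolic share. Average triplicate wells and plot Trolox and gallic acid equivalents per gram, with trays as your six replicates for ANOVA.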